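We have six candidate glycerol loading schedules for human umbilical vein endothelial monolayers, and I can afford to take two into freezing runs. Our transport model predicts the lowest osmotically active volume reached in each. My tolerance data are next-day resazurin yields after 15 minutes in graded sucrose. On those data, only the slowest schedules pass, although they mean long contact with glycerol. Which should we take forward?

The customary move is to convert the sucrose threshold into a volume floor and reject every schedule that crosses it. That assumes sucrose harms cells only by shrinking them. Yet attached endothelial cells can fare worse in sucrose than in NaCl of the same nominal osmolality, so your floor may partly reflect the solute.

Before choosing, rerun sucrose alongside NaCl in the same buffer, matched by osmometry across 500 to 4000 mOsm/kg. Keep your exposure and recovery times, and normalize each well's final-to-initial signal to equally washed isotonic wells. The sucrose penalty is not seen consistently between labs, and this will tell you whether you have it.

If the curves coincide, your floor gains support. If they differ, examine the wells for cell loss and remeasure the solutions. Sucrose prepared as though ideal can be about 30% too strong at the top, and correcting that could readmit a schedule.

Then divide isotonic osmolality by a level both curves show to be safe. Advance the two least toxic schedules that stay above this floor, confirming each through loading and removal.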